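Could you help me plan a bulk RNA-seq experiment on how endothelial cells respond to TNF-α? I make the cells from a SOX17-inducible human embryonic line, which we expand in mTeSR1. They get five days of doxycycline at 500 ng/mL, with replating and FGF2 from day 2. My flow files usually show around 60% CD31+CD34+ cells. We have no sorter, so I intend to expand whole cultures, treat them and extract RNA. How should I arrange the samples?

Improve the starting population before you order libraries. Bulk RNA will mix the endothelial response with that of incompletely converted cells, and more replicates cannot remove that mixture.

Your best lead is the medium used before induction. Grow the stem cells in albumin-free E8 for several passages, with three as a first try. This may bring purity to roughly 90%, whereas additional FGF2 is unlikely to help. The benefit is documented for only one embryonic line, so induce your mTeSR1 stock alongside, keeping conditions and harvest days identical. Read CD31/CD34 and VE-cadherin on days 5–8, and bank stem cells from whichever condition converts better.

Next, make at least three independent differentiations and expand them in EGM-2 with SB431542. Recheck CD31 and VE-cadherin just before treatment, expecting CD34 to decline with maturation. Confirm acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α.

Finally, divide each differentiation into TNF-α and vehicle wells, extract them together, and analyze them as pairs. Record each batch's purity so that you can recognize differences caused by cell composition.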